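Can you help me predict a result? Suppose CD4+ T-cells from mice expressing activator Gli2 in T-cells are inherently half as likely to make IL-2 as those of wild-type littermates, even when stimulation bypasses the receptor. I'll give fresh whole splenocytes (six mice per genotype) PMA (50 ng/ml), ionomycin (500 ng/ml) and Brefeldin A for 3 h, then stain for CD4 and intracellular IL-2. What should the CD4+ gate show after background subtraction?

The percentage of IL-2-positive cells in the CD4+ gate should be about half as high in the Gli2-activator mice as in their littermates. For illustration, if 20% of wild-type CD4+ cells are positive after subtracting the unstimulated background, expect roughly 10% in the transgenics, with individual mice scattered around those means.

PMA activates protein kinase C and Ras signalling, while ionomycin raises intracellular calcium, so together they drive IL-2 transcription without engaging the T-cell receptor. Because the defect you propose persists when the receptor is bypassed, this stimulus won't rescue it. Brefeldin A keeps IL-2 inside the cell that made it, so a halved probability of responding appears directly as a halved positive fraction. The cells that do respond need not be any dimmer.

With whole splenocytes, it is reasonable to wonder whether neighbouring cells could alter that ratio. They would have to deliver a strong, genotype-dependent signal to the CD4+ cells within just three hours. Here the drugs act directly on the T-cells without needing antigen-presenting cells, and Brefeldin A is present throughout, largely blocking the cytokine secretion through which neighbours would act. That leaves little scope to create or conceal a twofold difference, so whole splenocytes are suitable.

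Report IL-2-positive cells as a percentage of CD4+ cells for each mouse, and compare the six values per genotype. The ratio of the group means should be near 0.5.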